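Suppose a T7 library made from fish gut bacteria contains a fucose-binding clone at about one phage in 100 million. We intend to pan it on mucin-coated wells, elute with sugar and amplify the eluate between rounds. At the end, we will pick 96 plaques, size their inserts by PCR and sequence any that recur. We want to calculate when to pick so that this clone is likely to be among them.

A hasty pick after round three would probably report no binder, although the clone is present and rising. The arithmetic shows why.

1. Each cycle of binding, washing, elution and amplification multiplies the ratio of binder to background by a net factor. If its geometric average is E, the ratio after n rounds is Rₙ = R₀ × Eⁿ, and the binder's share is f = Rₙ/(1 + Rₙ).

2. Going from one in 10⁸ to 10% takes a gain of about 10⁷. On mucin, a fucose-binding lectin clone needs six or more rounds for this. Taking the sixth root gives an E of at most about 15. Why it is so low is unknown.

3. At a steady 15-fold, f is about one in 30,000 after three rounds and one in 2,000 after four.

4. The chance that N plaques include the clone is P = 1 − (1 − f)ᴺ. For 96 plaques, that is about 0.3% after three rounds and 5% after four. Once f reaches 10%, you expect about ten copies, enough to see recurrence.

5. The value of E rests on one lectin and one ligand, against insertless phage. It need not be steady and isn't established for other binders or glycans. Check your system by diluting a known binder into insertless phage at several ratios, including one in 10⁸. Pan with your own protocol, run plaque PCR after every round and note when it reaches about 10%. If it never appears, review coating, washing and elution first.

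6. A fast control doesn't show that the library's clone will be as fast, so keep six rounds as the minimum. Confirm recurring insert sizes by sequencing, and test the purified proteins, because some enriched clones show no detectable binding.

Pick your 96 plaques after round eight, or later if the control needs longer.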